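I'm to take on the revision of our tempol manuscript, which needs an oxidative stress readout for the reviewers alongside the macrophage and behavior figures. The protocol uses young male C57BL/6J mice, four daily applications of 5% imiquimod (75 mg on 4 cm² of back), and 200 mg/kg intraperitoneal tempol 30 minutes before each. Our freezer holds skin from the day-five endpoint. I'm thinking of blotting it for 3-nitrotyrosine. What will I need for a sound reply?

I should run a fresh cohort and take skin about 30 minutes after a dose. The freezer samples come from a day after the last injection, by which time tempol's early reduction in 3-nitrotyrosine signal has disappeared. Relying on them could have me telling reviewers that tempol reduces macrophages and discomfort without ever touching this marker.

I'll need healthy animals and two imiquimod groups, one on tempol and one on identically scheduled saline. On day four I'll offset the injections so every mouse gets the same half hour, keep time since cream equal, and snap-freeze at the bench. If the reviewers want duration too, I'll include both treatments at 24 hours.

My lysis buffer will be 50 mM Tris pH 6.8, 10% glycerol and 2% SDS, plus protease and phosphatase inhibitors. After homogenizing, I'll run 50 µg of each sample, transfer to PVDF and block in 5% skimmed milk. Mouse anti-3-nitrotyrosine 39B6 goes on at 1:500 overnight at 4°C, followed by anti-mouse IgG at 1:2000 and chemiluminescent detection. The figure will show whole-lane intensity over GAPDH. Carbonyls aren't a dependable shortcut, as disease can raise them without tempol measurably lowering them.

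All three early groups belong on the same membrane. I'll make a second copy without primary, since the secondary will also pick up IgG already in the skin. Differences on that copy would send me to a non-mouse antibody. No rise from healthy to diseased skin would mean repairing the assay or model. If disease raises the signal but tempol doesn't lower it, I'll explore other intervals or another assay before writing that it has no effect.

Less peroxynitrite-driven nitration is only a possible explanation for a dip, so my wording will stick to the measurement. If the specific signal falls, I'll keep this timing and tell the reviewers that tempol reduces skin 3-nitrotyrosine blot signal 30 minutes after injection.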